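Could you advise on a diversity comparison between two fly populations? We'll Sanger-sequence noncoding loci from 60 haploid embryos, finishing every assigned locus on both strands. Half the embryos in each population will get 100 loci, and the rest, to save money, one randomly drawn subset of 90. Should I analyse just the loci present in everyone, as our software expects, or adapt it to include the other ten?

Miscalled bases are the common fear in diversity work, but reading both strands takes care of most of those.

Restricting analysis to complete records raises another question, namely whether being incomplete is related to the quantity measured. With short reads mapped at unequal depth, it is. Variable sites go missing preferentially, so a completeness rule depresses diversity and hides depth bias. One then has to accept gaps and choose genomes deep enough for distance to have levelled off.

Your gaps, however, are assigned by a random draw, and every assigned locus gets finished. A variable locus is therefore no likelier to be omitted than a conserved one. Leaving out ten costs a little precision but introduces no systematic shift.

Use the 90 shared loci in all 60 embryos, and calculate average pairwise differences per site with the software as it stands.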